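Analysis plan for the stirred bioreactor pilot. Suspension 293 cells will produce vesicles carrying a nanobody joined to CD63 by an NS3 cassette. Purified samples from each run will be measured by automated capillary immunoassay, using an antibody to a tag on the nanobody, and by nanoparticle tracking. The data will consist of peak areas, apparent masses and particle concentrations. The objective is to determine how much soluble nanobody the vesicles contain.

Production runs will contain no asunaprevir, because uninhibited cleavage appears slow enough to allow sorting as well as release. Inhibiting and then warming the purified product would leave the nanobody tethered, so cleavage will be treated as final at isolation. One side flask with 3 µM drug will identify the fusion peak. We will report free area/(free area + fusion area) and free area per particle, verifying enclosure with proteinase K with and without detergent. Since existing evidence concerns only Cre, no numerical acceptance threshold is assumed.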